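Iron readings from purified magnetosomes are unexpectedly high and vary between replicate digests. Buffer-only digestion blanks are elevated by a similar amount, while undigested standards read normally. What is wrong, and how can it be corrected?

Iron contamination during digestion is the likeliest explanation, since the blanks rise as much as the samples. The scatter points first to vessels, caps or dust, particularly glassware previously used for magnetosomes or a rusty heating block. Contaminated acid, peroxide or buffer is next, although that usually gives a steadier offset.

To locate it, run triplicate blanks, changing one thing at a time: new vessels, fresh digestion reagents, or water instead of buffer. Include an unheated reagent blank. If only the heated blanks are high, suspect the vessels or heating area.

Use new metal-free polypropylene tubes if the temperature allows, or soak vessels overnight in about 10% hydrochloric acid and rinse thoroughly with ultrapure water. Use trace-metal-grade reagents, avoid steel tools, cover the digests, and make them up to a fixed volume after cooling.

If clean blanks still read high, check for interference from the digestion mixture by preparing standards in the same matrix. For ICP-MS, use collision mode, and for a colorimetric assay, check the final pH and the absorbance without the colour reagent.

Then digest fresh aliquots alongside three blanks and a known iron standard, aiming for 90 to 110% recovery. Subtracting the blank from your existing readings is only defensible if its variation is small relative to the sample signal.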